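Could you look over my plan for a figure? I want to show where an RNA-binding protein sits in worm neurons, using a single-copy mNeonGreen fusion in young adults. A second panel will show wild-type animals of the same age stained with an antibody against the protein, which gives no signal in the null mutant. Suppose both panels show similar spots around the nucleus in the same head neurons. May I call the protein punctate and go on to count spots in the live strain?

Yes. Spots would be in doubt if mNeonGreen were your only evidence, because that tag forms foci by itself in some worm neuronal cell bodies, even from a single copy. You would then need monomeric EYFP or staining of the untagged protein to confirm them. Your second panel supplies exactly that, since wild-type animals contain no tag to produce the pattern. Show the panels together with the null control, then count spots across many cells at fixed settings. If the patterns match as you describe, keep the strain and call the protein punctate.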